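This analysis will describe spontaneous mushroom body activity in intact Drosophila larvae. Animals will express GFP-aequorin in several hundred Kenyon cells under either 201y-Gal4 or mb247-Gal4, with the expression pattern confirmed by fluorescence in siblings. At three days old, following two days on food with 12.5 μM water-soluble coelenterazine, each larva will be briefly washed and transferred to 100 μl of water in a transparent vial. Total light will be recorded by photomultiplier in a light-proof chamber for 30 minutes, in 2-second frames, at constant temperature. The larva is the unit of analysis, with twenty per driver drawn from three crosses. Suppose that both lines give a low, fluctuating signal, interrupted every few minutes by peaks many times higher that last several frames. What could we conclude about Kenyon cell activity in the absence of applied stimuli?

During two days of feeding, coelenterazine reaches the larva's tissues and charges aequorin in the Kenyon cells. Washing removes surface substrate but leaves some in the gut, where it can oxidise and glow weakly. Together with detector counts, this could explain much of the low baseline. It is a poor explanation for the peaks, however. Oxidation is slow and fairly steady, movement of a translucent larva should alter light collection only modestly, and counting noise does not repeatedly stay many times higher for several frames. Aequorin's steep response to calcium readily produces such bursts.

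The larva also experiences handling, loss of food and immersion, raising the possibility that it becomes hypoxic. In a vial roughly a centimetre wide, 100 μl is only a millimetre or two deep, so a larva a few millimetres long can generally reach air with its posterior spiracles. Thirty minutes without food is mild, and arousal from the transfer would mainly affect the opening minutes. Peaks recurring throughout the recording fit a functioning nervous system better than progressive oxygen failure.

The reasonable conclusion is that Kenyon cells show intermittent calcium activity without applied stimuli, with population events lasting seconds and recurring every few minutes. Agreement between two drivers with confirmed expression supports that origin. Spontaneous here includes any response to the larva's own movement and wet surroundings. The recording does not reveal how many cells participate, and the low baseline cannot be called tonic activity without comparison with substrate-fed larvae lacking aequorin.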